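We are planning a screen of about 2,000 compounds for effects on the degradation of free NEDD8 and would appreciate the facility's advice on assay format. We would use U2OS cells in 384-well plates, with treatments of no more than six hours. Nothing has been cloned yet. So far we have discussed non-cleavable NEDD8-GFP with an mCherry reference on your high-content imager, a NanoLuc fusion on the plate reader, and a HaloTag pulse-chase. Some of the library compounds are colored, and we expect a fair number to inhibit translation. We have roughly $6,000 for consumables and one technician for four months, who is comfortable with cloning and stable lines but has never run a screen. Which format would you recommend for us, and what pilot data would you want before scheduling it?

I'd use the HaloTag pulse-chase on the imager, because following prelabeled protein largely avoids false hits from translation inhibitors. Use non-cleavable, non-conjugatable NEDD8, label with a far-red ligand, and add compounds with excess blocking ligand. Washing and fixing minimizes color interference.

Before scheduling, I'd want:

1. A time course showing at least 50% loss within six hours, rescued by bortezomib, with HaloTag alone stable.
2. A gel confirming intact, unconjugated fusion.
3. Control plates giving Z′ of at least 0.5 on two days.
4. A duplicate 200-compound pilot including cycloheximide and colored compounds.

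Allow ten weeks for this, and price ligands first, though about 14 screening plates (duplicates) should fit your budget. If HaloTag stabilizes NEDD8, fall back on GFP/mCherry, counterscreening against an unrelated unstable GFP. In that case, include a spacer of about eight residues, since NEDD8 directly on GFP's N-terminus can leave it nearly dark, and check that fluorescence rises with the full-length band when degradation is blocked.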